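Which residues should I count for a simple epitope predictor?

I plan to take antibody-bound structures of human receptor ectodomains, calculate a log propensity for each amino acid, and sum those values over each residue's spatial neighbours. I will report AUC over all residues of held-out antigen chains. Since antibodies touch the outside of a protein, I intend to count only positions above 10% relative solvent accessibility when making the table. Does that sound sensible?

Best answer: Expect that cutoff to cost nearly a tenth of AUC with propensities alone. A 5% cutoff costs a few hundredths, and adding a refitted exposure term won't win everything back. The likely reason is that filtering strips out the contrast between surface and core, which your metric rewards, although having fewer residues to train on could also contribute.

For each amino acid, calculate log(epitope frequency / background frequency) on your training chains. Put every non-epitope residue in that background, however deeply it is buried.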